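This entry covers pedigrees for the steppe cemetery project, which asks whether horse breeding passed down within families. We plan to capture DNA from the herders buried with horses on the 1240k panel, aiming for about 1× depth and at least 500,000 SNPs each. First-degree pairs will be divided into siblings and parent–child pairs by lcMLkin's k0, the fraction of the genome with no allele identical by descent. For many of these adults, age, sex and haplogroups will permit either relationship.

1. Hold off assigning generations. At this quality, lcMLkin occasionally places a parent and child among siblings while other pairs cluster correctly.
2. Impute each herder separately with GLIMPSE, run ancIBD, and plot the count of segments over 12 cM against their total length. Parent and child share nearly everything, in about one segment per autosome; siblings share roughly three quarters, in more pieces.
3. For ambiguous pairs, plot mismatch rates in 1 Mb windows, since siblings fluctuate more.
4. Accept calls that fit these patterns and other relatives. Record unsettled pairs as first-degree, type unresolved.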